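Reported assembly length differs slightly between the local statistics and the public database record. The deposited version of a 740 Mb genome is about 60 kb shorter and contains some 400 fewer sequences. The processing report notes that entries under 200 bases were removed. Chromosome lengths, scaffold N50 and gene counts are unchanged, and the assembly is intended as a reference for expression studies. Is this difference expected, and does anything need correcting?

Yes, the difference is expected, and the assembly needs no correction. Removing about 400 sequences totalling 60 kb implies an average length of 150 bases, which fits the reported 200-base cutoff. The loss is about 0.008% of the genome, and the unchanged chromosome lengths, N50 and gene counts are just what that routine filter should give. Fragments this short, with no annotated genes, will have no practical effect on expression estimates.

Use the deposited version and its matching annotation to build your alignment index, since databases often rename sequences and the names in the two files must agree. Any counts already produced against the local version can stand. In publications, quote the deposited statistics and give the accession with its version number.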